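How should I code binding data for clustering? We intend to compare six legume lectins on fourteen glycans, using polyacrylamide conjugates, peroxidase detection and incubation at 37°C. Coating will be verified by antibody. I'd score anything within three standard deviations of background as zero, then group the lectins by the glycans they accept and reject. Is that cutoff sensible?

Best answer: Look first at what a zero would mean, since each rests on one simplified version of the target. Taking away a molecule's usual setting can take away the support it needs to interact, and relatives needn't suffer equally. Bcl-xL can lose its inhibition of a calcium channel when its membrane anchor is cut off, possibly through poorer positioning, while its relative Bcl-2 keeps working.

Two of your lectins might likewise share a ligand, with only one tolerating its display on polyacrylamide. You would underestimate the other's range and separate them in the tree. No cutoff repairs that.

The direct evidence is limited, but a glycan can be missed entirely on one carrier and bind on another. Access is the suspected problem, and antibody staining doesn't establish access for a lectin. Collect data on both polyacrylamide and human serum albumin conjugates, at 4°C and 37°C, and apply your cutoff against each matching glycan-free carrier. Score reproducible, specific binding on either as positive, keeping carrier and temperature on record, and never average the carriers. Reserve zero for failure in all four conditions with working controls. Check against phenotyped saliva or transfected cells, and code contradicted or single-carrier negatives as missing.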